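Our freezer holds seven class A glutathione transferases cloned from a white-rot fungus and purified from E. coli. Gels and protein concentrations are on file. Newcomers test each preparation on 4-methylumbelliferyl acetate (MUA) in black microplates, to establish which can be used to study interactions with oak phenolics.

1. **Treat wells with and without 5 mM glutathione as separate tests.** These enzymes can cleave MUA unaided, and glutathione stimulates some while silencing others. Using its omission as a negative control discards useful proteins.
2. Use 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. Unaided turnover takes minutes, so nanomolar protein may show nothing.
3. Give each test an enzyme-free blank, because glutathione attacks MUA.
4. Read each minute for an hour (excitation 355 nm, emission 460 nm). An initial slope clearly above its blank in either test counts.
5. Run a mock purification to exclude host esterase, and confirm that product exceeds enzyme to establish turnover.
6. Fit kcat and Km in both conditions over 10–800 µM MUA, since their changes can cancel.
7. Titrate glutathione to verify suppression and competition with MUA, as this behavior is documented in few fungi.
8. Measure inhibition by phenolics without glutathione, which could otherwise occupy the site. Include product standards containing each phenolic, because quenching imitates inhibition.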